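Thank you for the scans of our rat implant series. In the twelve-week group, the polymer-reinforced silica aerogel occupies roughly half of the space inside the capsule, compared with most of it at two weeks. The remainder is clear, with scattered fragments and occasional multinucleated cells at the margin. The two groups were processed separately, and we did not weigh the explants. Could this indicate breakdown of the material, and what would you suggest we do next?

It could, but my first suspicion is that material was lost during sectioning or staining. Polymer-reinforced silica aerogels are generally expected to persist over twelve weeks, they fragment easily on the microtome, and the polyurea-crosslinked type readily detaches from Superfrost, silane and poly-L-lysine slides during staining. Separate processing also means that batch and implantation time are confounded. A capsule enclosing clear space suggests that something filled it until fixation, since tissue usually grows in or contracts as an implant resorbs. Occasional multinucleated cells are common around stable implants too.

Processing shrinkage is the next possibility, with true breakdown third. I would check in this order:

1. Examine the block faces under a dissecting microscope. If aerogel fills the cavity in the block but not on the slide, the loss happened during or after cutting. A smaller implant surrounded by wax points to shrinkage or real loss.
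2. Compare the cavity dimensions with the original implant and any explant photographs, allowing for the plane of section and some tissue shrinkage. A full-size cavity with a smooth outline favors artifact.
3. Look at the fragments at high power. Particles inside macrophages, or wrapped in tissue, indicate fragmentation in the animal. Angular, cell-free pieces aligned with knife marks suggest cutting damage.
4. Recut a few blocks from both groups in one session, well chilled, at 8 to 10 µm and with tape transfer if available. Mount ordinary ribbons on egg albumin-coated glass, which can hold the aerogel through H&E. Retention may vary with formulation, so inspect before dewaxing and after coverslipping: loss between the two means detachment. If the implant is chalky, re-infiltrate with wax under vacuum first.
5. Measure unimplanted pieces before and after each processing schedule to test for shrinkage or solvent damage.

If that leaves doubt, micro-CT of the intact blocks may show the remaining volume, though check the contrast on one first. Any spare fixed explants would be best embedded in resin.

For the next series, process the time points together, photograph and measure each explant, and reserve some for dry mass after tissue digestion, with unimplanted controls treated identically. For now, I would describe the gaps and record implant area as not assessable, without calling it degradation.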